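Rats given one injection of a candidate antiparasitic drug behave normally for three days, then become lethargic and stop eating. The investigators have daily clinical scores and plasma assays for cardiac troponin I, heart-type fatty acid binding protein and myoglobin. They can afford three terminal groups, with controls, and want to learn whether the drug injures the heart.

Let C be a marker's concentration above baseline, R its release rate, V its distribution volume and k its elimination constant:

dC/dt = R(t)/V − kC.

With rapid clearance, C ≈ R(t)/(kV), so concentration follows current leakage rather than accumulated damage.

Before leakage begins, C is zero, so a one-hour sample may show nothing. While leakage continues, C stays high, possibly for a day or more in healthy-looking animals. Once leakage stops, C halves every 0.693/k hours. A sick rat with a damaged heart can therefore test normal.

It follows that you should sample before illness. The equation cannot say when release ends, and laboratories disagree on whether troponin subsides after 36 hours or remains high at 48. Cover both possibilities with groups at 24 and 48 hours, and put the third at 6–8 hours. Bleed time-matched vehicle controls identically, avoiding cardiac puncture. Weight troponin most, since skeletal muscle also releases the other markers. Routine histology can miss the damage, so fix tissue in glutaraldehyde for electron microscopy.

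These hours rest on limited evidence from other species. Check them with a rat time course.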